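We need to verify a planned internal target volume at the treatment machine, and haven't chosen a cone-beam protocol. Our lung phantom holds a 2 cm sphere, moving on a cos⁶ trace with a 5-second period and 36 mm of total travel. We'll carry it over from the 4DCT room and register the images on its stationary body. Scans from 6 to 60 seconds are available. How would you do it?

Most people would worry about setup error after the move, but registering on the stationary body takes care of that.

I'd look instead at how little of each cycle is spent near one extreme. In a brief acquisition, such positions are sampled from too few angles to build up contourable density. Your inhale side would wash out, and a correct planning volume would seem far too generous.

For this sphere, the loss arrives all at once. Six-second scans reproduce the 4DCT maximum intensity projection up to 10 mm amplitude from center, yet from 15 mm they yield about 1.2 times the static volume, 40% of the envelope or less. At your 18 mm, that means about 5 cc out of 15.

Choose the 60-second scan. Threshold at −600 HU, clear artifacts by hand in a fixed lung window, and look for agreement with the 4DCT volume within 1 cc.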